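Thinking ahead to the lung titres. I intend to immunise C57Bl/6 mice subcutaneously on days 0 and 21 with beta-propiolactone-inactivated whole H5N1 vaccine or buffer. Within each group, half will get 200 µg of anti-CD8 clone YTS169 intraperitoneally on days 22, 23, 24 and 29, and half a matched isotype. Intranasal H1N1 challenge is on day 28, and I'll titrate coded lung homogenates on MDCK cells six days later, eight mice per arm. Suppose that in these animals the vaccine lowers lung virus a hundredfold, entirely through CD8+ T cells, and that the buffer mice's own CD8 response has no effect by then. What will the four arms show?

If many CD8+ cells survived in lymphoid tissue, depleted mice could stay protected. But YTS169 is an efficient depleting antibody, and three daily 200 µg doses should remove the great majority from spleen and nodes as well as blood. Rat IgG persists for days, and the day 29 dose covers the period to harvest on day 34, so the few survivors should have little chance to expand. Depletion won't alter the buffer mice, since their CD8 response contributes nothing yet.

I expect three arms to have similarly high titres: buffer with isotype, buffer with anti-CD8, and vaccine with anti-CD8. Only vaccine with isotype will be low, by about a hundredfold.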